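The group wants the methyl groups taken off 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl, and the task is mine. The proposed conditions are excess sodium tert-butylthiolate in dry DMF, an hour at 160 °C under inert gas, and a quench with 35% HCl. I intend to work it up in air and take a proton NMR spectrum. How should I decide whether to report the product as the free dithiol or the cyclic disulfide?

That choice leaves out the main product. This treatment removes one sulfur from this substrate and gives 2,8-bis(corannulyl)dibenzothiophene in roughly 60% yield. I have to establish the number of sulfurs before discussing their oxidation state.

My planned spectrum would make the error easy. All three compounds have no SMe singlet, and they have the same symmetry and aromatic splitting pattern. Seeing no SH, I might write "disulfide", although the dibenzothiophene has no SH either.

First, then, I'll run a small portion, quench it and obtain a high-resolution mass spectrum, for which MALDI is suitable. With M as the starting mass, I'll look for the dithiol at M − 28.031, the disulfide at M − 30.047 and the dibenzothiophene at M − 62.019. The last two differ by 31.972, one sulfur atom. The remaining substrate stays in its bottle until I have this result.

Second, I'll examine the purified product by NMR so that I don't report a fragment ion as a compound. In CDCl₃, the dibenzothiophene's most downfield signal lies between δ 8 and 9 and shows only couplings under 2 Hz. It belongs to the bay protons beside the biaryl bond. I'll treat it as corroboration only. A lower shift wouldn't rule out a closed ring, because the sulfoxide and sulfone appear some 0.3–0.4 ppm upfield.

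Third, if I need an authentic sample, I'll brominate dibenzothiophene at positions 2 and 8, carry out a Miyaura borylation, and attach the corannulyl groups by Suzuki coupling.

Finally, if the ring has closed and the group needs both sulfurs, less heat or less time is the first thing to try, though neither is a proven remedy. I'll measure the mass again after any change and release material as dithiol or disulfide only when it is confirmed to contain two sulfurs.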